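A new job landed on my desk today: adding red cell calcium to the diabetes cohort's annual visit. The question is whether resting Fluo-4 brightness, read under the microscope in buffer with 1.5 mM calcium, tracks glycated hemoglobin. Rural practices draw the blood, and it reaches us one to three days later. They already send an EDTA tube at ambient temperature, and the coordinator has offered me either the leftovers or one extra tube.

I must get that extra tube drawn into citrate-phosphate-dextrose-adenine (CPDA), filled to the mark and transported at 4°C, clear of the ice packs. The warm EDTA leftovers would have lost ATP and become permeable to calcium, so distant practices could read falsely high. Warm heparin would fail too. Preserving fuel and membranes seems to count for more than preserving plasma calcium, which my buffer replaces anyway. Since other groups report mixed outcomes, I'll test patient and healthy blood at 24, 48 and 72 hours, dividing each reading by its own fresh value.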